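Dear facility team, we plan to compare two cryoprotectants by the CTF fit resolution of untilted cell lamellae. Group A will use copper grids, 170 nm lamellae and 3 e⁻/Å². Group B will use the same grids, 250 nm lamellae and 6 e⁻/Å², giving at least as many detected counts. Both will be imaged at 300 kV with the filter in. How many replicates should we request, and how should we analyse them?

Before we settle numbers, note that your groups differ in path length through the sample, and you are balancing that with exposure. Topping up the counts replaces lost intensity. It cannot undo the blending of unlike signals along a longer path, and replication only makes the resulting bias look more significant.

Group B spans more defocus, which probably weakens its outer Thon rings. Its fits are likely to be worse even if the cryoprotectants are equivalent, and you would blame the additive.

For untilted lamellae, dose in the range of about 1–9 e⁻/Å² raises the confidence score and leaves fitted resolution much as it was. That resolution tracks local thickness. Please mill B down to 170 nm as well, and image both at 3 e⁻/Å². Collect a tomogram at each site to measure the actual thickness, then compare the groups' plots of fitted resolution against thickness where they overlap, keeping scores separate. Begin with a few independently frozen grids per group, all milled to the thinner target, and we will size the full request from the scatter that remains.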